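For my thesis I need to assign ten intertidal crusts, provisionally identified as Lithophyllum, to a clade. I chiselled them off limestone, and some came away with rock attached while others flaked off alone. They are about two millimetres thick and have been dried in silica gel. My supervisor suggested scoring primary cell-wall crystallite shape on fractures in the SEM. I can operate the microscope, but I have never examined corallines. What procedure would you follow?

Your most important decision is which tissue to photograph, and I would choose the hypothallus. The thick, solid perithallus above it will fill most of your screen, but its crystallites are often so irregular that a rhomboid-bearing crust gets classed as granular. The surface epithallus is usually unhelpful for the same reason.

First, break each crust vertically, keeping any rock attached, and get your bearings at low magnification. On the rock-backed pieces, locate the cells resting on the limestone. They are the primary hypothallus. The flakes may have left that layer on the shore, so search them for buried conceptacles, the old reproductive chambers. Prostrate cells growing across the roof beside the pore canal provide a secondary hypothallus.

Second, increase the magnification where one hypothallial filament adjoins the next. Partitions within a filament have too little primary mineral to be useful. Working outward from the cell cavity, pass the granular lining and the radial rods of the secondary layer. Your target is the last layer, which lies parallel to the membrane.

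Third, judge shape only where you see the broad faces of the crystallites, since their edges mimic rods bordering the cell. Expect closely packed, thin rhomboids of around 0.3–0.4 µm, which may overlap in layers.

Fourth, verify the shape in several cells and write down the tissue each time, keeping comparisons between crusts to matching tissues. Grains higher up do not cancel plates below. When neither hypothallus turns up, fall back on epithallial and meristem side walls, and put "undetermined" if they are merely grainy.

Finally, take primary rhomboids with radial secondary rods as support for Lithophylloideae, leaving species to other characters or sequencing. Standard schemes were built on epithallial and meristem walls, and other clades may share hypothallial rhomboids.

The basis for this approach is limited, mostly secondary hypothallus in free-living plants, and reports from other groups are uneven. Have one or two of your attached crusts sequenced, and compare their tissues before relying on it.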